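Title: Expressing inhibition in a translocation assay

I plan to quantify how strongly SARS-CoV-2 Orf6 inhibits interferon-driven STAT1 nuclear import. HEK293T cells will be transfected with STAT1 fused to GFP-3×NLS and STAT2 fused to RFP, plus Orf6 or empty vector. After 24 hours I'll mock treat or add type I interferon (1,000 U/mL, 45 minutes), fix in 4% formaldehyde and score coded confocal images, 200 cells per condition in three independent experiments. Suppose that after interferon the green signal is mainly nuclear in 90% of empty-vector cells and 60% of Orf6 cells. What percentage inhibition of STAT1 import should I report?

The tempting calculation is (90 − 60)/90, or 33%, but I need to ask whether the nuclear green signal depends on interferon. Native STAT1 accumulates in the nucleus after phosphorylation and dimerisation expose an unconventional import signal, recognised by importin α5. This construct also carries three nuclear localisation signals of its own. Those recruit the classical import machinery without any stimulation, and they have had most of 24 hours to act before the 45-minute treatment begins.

I would therefore expect the green signal to be largely nuclear in mock-treated cells already. For 33% to be right, the mock baseline would have to be near zero, which is unlikely with a triple NLS. If it is near 90%, there is almost no interferon response to inhibit. Orf6 acts at the nuclear pore through Nup98–Rae1 and can impede import of other cargo, so the fall to 60% could be real while reflecting reduced constitutive, tag-driven import.

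Could bulky tags and overexpression be the problem in themselves? They may alter kinetics or the ratio of Orf6 to cargo, but STATs fused to ordinary fluorescent proteins generally still respond to interferon, and both groups carry the same reporters. I doubt that bulk alone would create an Orf6 effect. The added NLS matters far more because it supplies another route into the nucleus. STAT2-RFP may be informative, although association with the NLS-tagged STAT1 could shift it too.

I would not report any percentage inhibition of interferon-driven STAT1 import from these data. I would report that Orf6 lowered the proportion of cells with mainly nuclear STAT1-GFP-3×NLS from 90% to 60%, alongside the mock values. To get the intended figure, I would repeat with STAT1-GFP lacking the NLS, or stain endogenous STAT1, and calculate 100 × [1 − (interferon-induced increase with Orf6)/(interferon-induced increase with empty vector)], using each group's own mock baseline.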